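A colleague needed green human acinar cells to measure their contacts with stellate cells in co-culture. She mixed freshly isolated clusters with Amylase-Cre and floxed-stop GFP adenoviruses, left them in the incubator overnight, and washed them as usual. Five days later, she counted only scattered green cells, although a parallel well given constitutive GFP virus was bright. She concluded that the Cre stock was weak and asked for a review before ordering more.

The stock may be fine. Warm acinar cells quickly silence the Amylase promoter, so the vector can arrive and still produce little Cre. Cold preserves their identity while allowing transduction. She should give fresh clusters both viruses, each at a multiplicity of 100, in serum-free medium for a full night at 4°C. She should then wash them, culture with serum at 37°C, and count five days later. Labelling may approach three in ten. Evidence is limited, so she should include warm-transduced cells from the same donor before replacing anything.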